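Why might an effective drug appear to do nothing? In bacterial testing by Raman spectroscopy, which reads a cell's chemistry from scattered light, an antibiotic can raise nucleic acid signals in some cells and lower them in others. Averaging sets the gains against the losses, and little remains.

On a Western blot, a drug may deplete a protein's doubly phosphorylated form while swelling its singly phosphorylated form. An antibody that binds both reports only the balance, which can be close to zero. In each case, distinct responses were combined before anyone inspected them.

**Worked case**

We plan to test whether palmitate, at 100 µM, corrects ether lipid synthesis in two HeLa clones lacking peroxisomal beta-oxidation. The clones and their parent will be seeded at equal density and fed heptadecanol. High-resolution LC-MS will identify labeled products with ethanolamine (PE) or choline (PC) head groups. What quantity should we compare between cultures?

The head groups divide these products as phosphate number divides the protein, or response type the bacteria, so each needs inspecting. Their actual behavior has to be learned by measurement, and its cause remains open. Palmitate nearly normalizes the mutant's labeled ether PE without altering its PC, and markedly reduces labeled ether PC in the parent. Nothing cancels within the mutant, but a sum would dilute its recovery, and PC alone would miss it.

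Compare background-subtracted PE(O-39:7). Incubate matched cultures for 24 hours with and without 40 µM heptadecanol. Calculate abundance as (marker area / class standard area) × standard amount / mg protein, and subtract unlabeled from labeled. Look for a rise within each clone, compare its level with the untreated and supplemented parent, and present PC(O-37:4) separately.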